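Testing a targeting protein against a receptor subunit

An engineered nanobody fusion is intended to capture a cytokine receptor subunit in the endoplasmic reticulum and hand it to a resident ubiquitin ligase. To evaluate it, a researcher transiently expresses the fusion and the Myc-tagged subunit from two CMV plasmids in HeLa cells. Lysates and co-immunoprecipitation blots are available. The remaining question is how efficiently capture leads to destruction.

A delivery protein cannot make the downstream machinery work beyond its capacity. CMV may produce so much receptor that most survives despite capture, making an effective fusion look poor.

For turnover measurements, therefore, transfer the receptor to the weaker SFFV U3 promoter. Establish its dose before optimising the fusion. A starting series spans 50 to 500 ng per well in six-well format, with filler DNA equalising the totals. Select the smallest amount that can be measured confidently, then vary the CMV-driven fusion, avoiding excess that obscures selectivity.

Express survival as R/C, where R is receptor signal with fusion divided by signal without, and C is the equivalent ratio for an unrelated Myc-tagged protein in the same backbone. Work where further reductions in receptor leave survival unchanged. Include a known sensitive target and confirm loss with a chase. Reserve the CMV receptor for binding experiments.

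The capacity explanation is probable but unproven, and its evidence covers one effector and substrate family. If lowering expression makes no difference to survival, the original plasmid is adequate.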